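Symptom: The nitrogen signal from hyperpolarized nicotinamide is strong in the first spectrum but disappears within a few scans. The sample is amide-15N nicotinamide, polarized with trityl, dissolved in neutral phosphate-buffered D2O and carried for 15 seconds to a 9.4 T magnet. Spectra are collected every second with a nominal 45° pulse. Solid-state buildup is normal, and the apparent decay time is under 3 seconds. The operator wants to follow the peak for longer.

Likely cause: The observation pulses are using up the magnetization. Each 45° pulse leaves about 71% along the field, so ten pulses leave about 3% even without relaxation.

A solvent problem would be the first suspect if the label were in the ring. That nitrogen loses nearly everything while crossing low field at neutral pH, leaving even the first spectrum empty. It needs ordinary water at pH 12–13, because its lifetime continues to lengthen far above its pKa of 3.35. It then requires no transfer magnet or protective additive. D2O does not save it at neutral pH and is a disadvantage in base.

Here the label is on the amide, which survives neutral transfer in D2O and benefits from deuteration. Keep the buffer and adjust the acquisition as usual.

1. Calibrate the nitrogen pulse on a concentrated standard in a similar solvent.
2. Reduce the flip angle to about 10° and lengthen the repetition time to 3 seconds.
3. Repeat the dissolution with the same route and timing, using fresh D2O buffer protected from moisture.
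4. Integrate the amide signal in each spectrum and fit an exponential to obtain T1obs.
5. Calculate 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR is the repetition time. The new settings contribute only about 0.005 per second to the decay, compared with about 0.35 per second before.
6. Repeat with a different pulse spacing. The corrected T1 values should agree. If they do not, recheck the pulse calibration.

Expect a first spectrum about a quarter as tall, followed by a much longer usable series.

The solvent guidance for both label positions rests on limited data, and experience differs among laboratories. Confirm signal survival on your own route, and run a pH comparison if you later switch to the ring label.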